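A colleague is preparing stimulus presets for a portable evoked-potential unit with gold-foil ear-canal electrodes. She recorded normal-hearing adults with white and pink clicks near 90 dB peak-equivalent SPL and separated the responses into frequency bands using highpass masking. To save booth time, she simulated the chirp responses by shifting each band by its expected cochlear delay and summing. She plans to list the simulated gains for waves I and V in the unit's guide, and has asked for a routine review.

These gains are likely to be too optimistic, especially for pink. The simulation preserves every band's size, whereas a loud chirp shrinks the basal bands. The probable cause is that intense low frequencies also drive the base, and the sweep puts that drive out of step with the local high-frequency drive. Moving the electrode does not change this cochlear effect.

Pink weighting enlarges the loss but leaves the percentage apical gain about the same. She should expect less benefit than with white for wave V, and little or none for wave I.

The essential repair is to play real chirps, matched to each click in magnitude spectrum and energy. She should record both in quiet and with matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses. After aligning each band's pair, she should integrate absolute amplitude around each wave and compute 100 × (chirp − click)/click, bootstrapping over listeners. Negative basal values reveal what her simulation omits.

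The supporting evidence is narrow, so the guide should quote gains measured on this unit.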